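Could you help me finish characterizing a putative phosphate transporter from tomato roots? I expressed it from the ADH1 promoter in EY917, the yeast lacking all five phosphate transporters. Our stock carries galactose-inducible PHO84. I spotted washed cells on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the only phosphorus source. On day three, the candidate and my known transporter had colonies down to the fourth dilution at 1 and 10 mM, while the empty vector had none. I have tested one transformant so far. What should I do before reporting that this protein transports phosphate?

Most people would first repeat the same plates with independent transformants, and that is the right move here. Such plates can mislead when a transporter is too weak to meet the cell's whole phosphorus demand. A blank result then calls for matched plates with 1 mM glycerol-3-phosphate, which supports basal growth so that a small contribution can show. Your candidate already grows on inorganic phosphate alone where the empty vector cannot, so you do not need that supplement.

1. Pick at least three independent transformants. Pregrow them and the controls in selective galactose medium with phosphate, where the PHO84 plasmid sustains the mutant, to an OD₆₀₀ of 1.
2. Prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Keep galactose out, because it would induce PHO84.
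3. Wash the cells and starve them of phosphorus for four hours to reduce carryover.
4. Adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions. Every plate needs the mutant with empty vector, the mutant with your known transporter, and the wild type with empty vector.
5. Incubate at 28°C for up to six days. Check that the candidate beats the empty vector on the same plate and that its advantage disappears without phosphate.
6. Follow at least three biological replicates for about 28 hours in liquid glucose medium with 1 mM phosphate. Measure total phosphorus per dry mass in washed cells, comparing with the empty vector if it yields enough material.
7. Measure radiolabeled phosphate uptake against the empty vector, since growth and phosphorus content are indirect evidence.

If the rescue repeats and uptake exceeds the control, report phosphate transport in yeast. Its role in tomato roots will need experiments in the plant.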